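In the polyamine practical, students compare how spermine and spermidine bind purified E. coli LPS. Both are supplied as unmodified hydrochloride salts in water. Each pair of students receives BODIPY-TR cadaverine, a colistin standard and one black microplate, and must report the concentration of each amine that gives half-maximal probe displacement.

1. Note the compound type. Long-tailed monoamines can lose signal at high doses, probably by forming probe-quenching micelles with LPS. These polyamines have no hydrophobic tail, so the standard titration applies.
2. Prepare a wide molar dilution series, because the fit needs both baseline and plateau.
3. Set LPS plus probe to 0% and the excess-colistin reading to 100%, so that plates are comparable.
4. Fit each whole curve and report its midpoint. Keep the high doses, since they define the maximum.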